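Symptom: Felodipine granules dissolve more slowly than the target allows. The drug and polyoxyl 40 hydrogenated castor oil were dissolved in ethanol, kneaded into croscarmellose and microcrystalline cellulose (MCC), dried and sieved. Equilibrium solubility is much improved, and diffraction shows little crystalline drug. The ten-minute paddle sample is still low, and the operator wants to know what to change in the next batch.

Possible cause: The MCC was present during drying. This can either slow or accelerate release, and neither good solubility nor low crystallinity tells you which. Where it slows release, more surfactant may achieve nothing, while moving the MCC can roughly double the early amount dissolved.

Remedy: Hold back the MCC until the granules are dry. Dissolve one part drug and 0.25–0.75 parts surfactant in minimal ethanol, and knead with about 2.5 parts croscarmellose alone. Dry for a day at 40 °C and sieve to roughly 0.3–0.85 mm. Then blend in dry MCC until Carr's index, 100 × (tapped density − bulk density) / tapped density, is near 20% or lower.

Confirmation: Run the new batch beside a dry blend and an identical composition dried with its MCC, matching the granule sieve fraction. Keep whichever route releases fastest, and set the surfactant level from early dissolution. Do not skip this comparison, because the recipe's support comes only from ezetimibe and laboratories disagree on the direction of the effect.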